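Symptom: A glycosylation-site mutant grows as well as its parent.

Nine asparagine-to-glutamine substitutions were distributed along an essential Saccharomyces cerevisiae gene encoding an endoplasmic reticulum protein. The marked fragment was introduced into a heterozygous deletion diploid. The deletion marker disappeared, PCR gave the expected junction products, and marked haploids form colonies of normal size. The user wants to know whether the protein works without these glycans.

Possible cause: The haploids may carry fewer than nine substitutions. During integration, the remaining wild-type chromosome can serve as a source of the original sequence, even though the marker correctly replaces the deletion. Junction products look the same either way, and recovering viable spores favors functional alleles. The exact mechanism and frequency are unsettled, so test each line.

Diagnosis: Sequence the complete gene from genomic DNA of the final haploids, using several independent transformants. Inspect all nine sites, particularly those near fragment ends or far from the marker. Suspect an additional wild-type copy if peaks are mixed. Confirm four-spore viability and 2:2 marker segregation. Where marked spores die, sequence the diploid's integrated allele, which may be the intact mutant.

Remedy: Use a haploid with all nine changes, and regard any restored site as untested. If restoration recurs, avoid integration by placing the allele and its native promoter on a centromeric plasmid. Sporulate the transformed diploid, select haploids with both deletion and plasmid, and verify the sequence again. Because copy number varies, judge growth against the wild-type gene on that vector.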